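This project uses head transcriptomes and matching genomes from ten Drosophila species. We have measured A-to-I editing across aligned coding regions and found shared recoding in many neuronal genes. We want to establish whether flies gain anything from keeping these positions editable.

The customary first move is to remove edits that restore ancestral amino acids as compensatory. That confuses G having been acceptable with G now being best, so we will retain them and test predicted substitutions.

Each path's descendant will be withheld from conservation filtering and editing inference. Ancestral levels will be averaged from two other edited species, including a descendant of that ancestor.

Among sites edited below 5%, assumed to prefer A, we will take the recoding-to-synonymous ratio. Multiplying by the synonymous count above 10% gives NA, the most strong recoding sites that can prefer A if stronger unwanted editing is purged at least as well. Under the null, the remaining strong recoding sites, NG, prefer G.

Using background nonsynonymous and synonymous A-to-G rates, RN and RS, we will simulate NA × RN + NG × RS with sampling error and report how often totals are at or below the observed count.

Cephalopod results are mixed and may not transfer to flies, so we will vary species and calling rules individually. With few sites, a nonsignificant result will be inconclusive.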